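# Recheck shRNA knockdown after stimulating with poly(dA:dT)

When using shRNA to test whether a gene restrains the interferon response to cytosolic DNA, it is natural to validate knockdown in resting cells, stimulate, and measure only the response. But the silenced transcript can return during the assay. In tamoxifen-resistant ER+ breast cancer cells carrying a stable lentiviral FGFR1 hairpin, 24 hours of 5 μg/mL poly(dA:dT)/LyoVec restores FGFR1 mRNA partly in TR-T47D and completely in TR-MCF7. The same treatment leaves FGFR1 mRNA unchanged in control-shRNA cells, so testing inducibility in controls alone gives no warning.

The cause of this rebound isn't established. Interferon may induce FGFR1 as negative feedback, or the transfection complex may impair silencing.

Rebound could hide a knockdown phenotype, but don't assume that it restores protein or function in time to do so. FGFR1 knockdown clearly enhances IFNB1 induction in partly restored TR-T47D and gives only a trend in the same direction in fully restored TR-MCF7. Stimulated STING1 expression shows the opposite pattern, with knockdown clearly raising it only in TR-MCF7.

Rebound occurs in both lines with this hairpin, dose and time point. Its reach across other genes, hairpins, siRNAs, stimuli and cell types isn't established, so resting knockdown is no guarantee there either. Where knockdown stays equally deep after stimulation, shRNA remains appropriate.

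Overexpression works as a separate test of whether the gene can suppress the response. FGFR1-overexpressing MCF7 cells induce less IFNB1 after poly(dA:dT) than wild-type MCF7 cells do. This addresses sufficiency and does not settle a null knockdown result.

To detect rebound, run RT-qPCR for the target on the same harvest RNA used for the response, covering control and knockdown cells, each mock-treated and stimulated. If the gap between control and knockdown narrows after stimulation, blot for the protein across the response window and include a group given the delivery reagent alone. If the protein returns, the first thing to try is a perturbation independent of RNA interference, such as a knockout or an acute inhibitor.

Before concluding that a knockdown has no effect on an induced response, confirm that the target is still depleted in the stimulated cells. If it has rebounded, treat the null result as inconclusive.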